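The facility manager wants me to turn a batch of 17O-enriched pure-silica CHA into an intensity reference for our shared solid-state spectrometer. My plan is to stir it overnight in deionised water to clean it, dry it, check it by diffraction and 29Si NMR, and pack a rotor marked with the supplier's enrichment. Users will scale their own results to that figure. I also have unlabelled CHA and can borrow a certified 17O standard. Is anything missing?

The weak point is copying the supplier's figure onto something I have soaked. Pure-silica CHA exchanges framework oxygen with liquid water at room temperature, even if it is hydrophobic and has no detectable silanols. Ordinary water takes its label out. With less 17O in my reference than the rotor claims, every user would overestimate their own enrichment.

My two quality checks would miss this. Diffraction tells me about crystallinity, and 29Si NMR may show the silanols that stirred CHA gains, but neither tells me which oxygen isotope is there. So I am rewriting the job.

First, I'll try skipping the wash and packing the labelled powder dry. Any wet cleaning that I want to explore can be done on the unlabelled CHA.

Second, if washing proves necessary, I'll test it on a small portion before risking the batch. Half gets the overnight stir in ordinary water, exactly as planned, and half never gets wet. Both then get identical drying.

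Third, I'll weigh each into a rotor and collect short-flip-angle 17O magic-angle-spinning spectra with the same settings. I'll divide each integral by its mass. If the washed half comes out lower by more than the measurement scatter, the wash has removed label, and I can judge whether enough remains for a useful reference.

Fourth, I'll calibrate the finished, dried powder against the certified standard. My enrichment is the certified enrichment times my signal per mole of oxygen, divided by the standard's signal per mole of oxygen.

Fifth, because I can't take retention through storage in room air for granted, I'll recheck the rotor against that standard during its service.

The rotor will carry my measured value and its date, along with an instruction to keep it away from water and recalibrate it if it ever gets wet.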